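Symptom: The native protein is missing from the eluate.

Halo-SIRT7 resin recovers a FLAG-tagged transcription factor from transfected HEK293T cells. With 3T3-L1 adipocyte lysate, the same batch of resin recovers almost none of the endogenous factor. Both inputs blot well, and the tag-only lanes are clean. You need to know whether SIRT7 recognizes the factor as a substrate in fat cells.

Likely cause: The adipocytes may have deacylated the factor before you collected them, leaving a form with little affinity for SIRT7. Overexpression may outrun cellular deacylation, so the transfected sample does not validate your endogenous preparation.

Remedy: Block the reaction in the dish, because inhibitors added during lysis cannot reverse it.

1. Culture the adipocytes in 10 mM nicotinamide for 24 hours, with a matched vehicle set. Reduce the dose or time if viability falls.
2. Apply each cold lysate to SIRT7 and tag-only resins overnight at 4°C, leaving out NAD⁺, and wash five times.
3. Calculate bound signal over input separately for each condition. A higher ratio after treatment fits this diagnosis.

If capture stays weak: Immunoprecipitate the factor from parallel dishes lysed with 10 mM nicotinamide and 1 µM trichostatin A. Check whether acetylation, propionylation or other acylation actually rose, and adjust the exposure accordingly. Try nuclear extraction only if the factor remains in the pellet.

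Limits: This fix has been little tested across proteins. Even restored binding needs a direct deacylation assay to establish a substrate.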